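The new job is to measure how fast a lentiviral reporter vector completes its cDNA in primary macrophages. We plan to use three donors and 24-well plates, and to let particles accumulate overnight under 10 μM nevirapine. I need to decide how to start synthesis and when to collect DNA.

I'd be measuring a speed straight after an imposed stop. Whenever cells are slow to shake off an inhibitor, their recovery time gets counted as part of the process. Macrophages are expected to be slow anyway, so I could easily mistake that delay for biology.

In 293T cells, synthesis stays suppressed after just four hours at this dose, beyond what modelled particle decay predicts, and the cause is unknown. I can only suspect the same here, but I can't assume that fresh medium means a restart. I'll pencil in a flat or shallow curve.

With one donor, I'll compare four-hour and overnight pulses, each ended by one wash or three, beside matched untreated and continuously treated wells. I'll measure early and late cDNA at washout, hourly at first, then daily, against one untreated reference. Washout becomes my time zero only if synthesis promptly rises about as steeply as it first does without drug.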